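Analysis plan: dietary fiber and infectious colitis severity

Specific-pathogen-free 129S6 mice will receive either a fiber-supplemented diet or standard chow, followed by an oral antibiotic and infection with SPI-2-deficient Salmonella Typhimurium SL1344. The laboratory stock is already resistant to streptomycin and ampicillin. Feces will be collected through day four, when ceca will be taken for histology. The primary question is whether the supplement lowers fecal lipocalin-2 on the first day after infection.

**Choice of model.** A reduction in colitis can be detected only if control mice are clearly inflamed. Standard streptomycin pretreatment does not ensure this, since it can leave a SPI-2 mutant at high density with minimal inflammation on day one. Both diets could then give low values, and a useful supplement would appear inactive. Ampicillin gives approximately 100-fold more day-one lipocalin-2 in C57BL/6 mice, and it also outperforms streptomycin in 129S6 mice. It will therefore be used in both arms.

**Procedure.** Littermates will be divided between the diets. Each mouse will receive 20 mg ampicillin sodium salt in 50 µL sterile water, once, by oral gavage. Twenty-four hours later, feces will be collected for baseline lipocalin-2, and 5 × 10^7 CFU of the resistant stock will be given by gavage. Lipocalin-2 and CFU will be measured per gram of feces on days one through four, a period over which this regimen sustains colitis.

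**Confirmation of colitis.** The chow arm will be examined before diets are compared. Anticipated day-one values are about 10^9 CFU/g and lipocalin-2 on the order of 10,000 ng/g, up from a low baseline. The working threshold for inflammation will be 200 ng/g. Bacterial counts alone will not be accepted as evidence of disease.

**Comparison.** Log-transformed day-one lipocalin-2 will be compared between diets, accounting for cage and litter. Baseline values, CFU and histology scores will be reported alongside it. Ampicillin's early advantage depends on the microbiota, and its magnitude could shift in this facility or on the supplemented diet, so any diet effect will be reported as applying to ampicillin-pretreated mice.

**Decision rule.** If chow-fed mice are colonized without being inflamed, the pretreatment will be reviewed and no conclusion will be drawn about fiber. If they are consistently well above the threshold, the diet comparison will proceed as specified.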